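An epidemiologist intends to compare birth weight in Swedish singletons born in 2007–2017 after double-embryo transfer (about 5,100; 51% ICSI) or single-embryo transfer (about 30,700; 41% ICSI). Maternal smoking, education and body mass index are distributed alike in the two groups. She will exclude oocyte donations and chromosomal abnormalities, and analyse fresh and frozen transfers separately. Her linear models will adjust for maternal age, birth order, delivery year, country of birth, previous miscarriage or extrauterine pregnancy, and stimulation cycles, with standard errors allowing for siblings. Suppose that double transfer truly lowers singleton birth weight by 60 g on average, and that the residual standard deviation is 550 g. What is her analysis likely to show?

She is likely to find that singletons are about 60 g lighter after double transfer, with confidence intervals that exclude zero.

Across the whole sample, the standard error is 550 × √(1/5,100 + 1/30,700), or about 8.3 g, giving a 95% interval of roughly 44 to 76 g lighter. Covariate adjustment and sibling clustering will widen this a little. If, for illustration, a third of transfers were frozen, the separate analyses would have standard errors of roughly 10 g for fresh and 14 g for frozen, so both should detect the effect.

Could the variables left out of her models distort this? A confounder must both affect birth weight and differ between the groups. Smoking, education and body mass index are distributed alike, so they have little scope to do so. ICSI differs by ten percentage points, but even a generous 50 g effect of ICSI would shift the comparison by only 0.10 × 50 = 5 g. That is less than one standard error, and far too little to create or hide a 60 g deficit.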